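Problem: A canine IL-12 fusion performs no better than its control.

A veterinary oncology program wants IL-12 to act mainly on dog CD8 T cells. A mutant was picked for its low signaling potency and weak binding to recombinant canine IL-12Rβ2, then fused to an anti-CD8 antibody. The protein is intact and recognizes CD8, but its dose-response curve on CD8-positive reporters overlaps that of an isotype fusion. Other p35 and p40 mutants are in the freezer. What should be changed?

Likely cause: The mutant may still attach to cells by itself. IL-12 is thought to dock through p40 and IL-12Rβ1, then signal once p35 recruits IL-12Rβ2. An antibody can substitute for lost docking, but it adds little to a cytokine that docks normally and fails afterward. Neither selection assay distinguished these defects.

Remedy: Reselect for loss of binding to intact cells. The first two steps matter most.

1. Prepare wild type and mutants with a common tag and no anti-CD8 arm, which would dominate binding. Titrate them by flow cytometry on cells expressing both canine receptor chains. Start at 10 pM to 1 µM and adjust until wild type saturates. Subtract staining on receptor-negative cells, and confirm on activated dog T cells.
2. Keep mutants that have lost most cell binding but still signal at high concentrations. Look first at the p40 interface. Set aside weak agonists that stain normally, since they may also be soaked up by off-target cells.
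3. Test matched anti-CD8 and isotype fusions on reporters with and without CD8. Cover both wild-type and untargeted mutant potency in the dilutions. Calculate rescue as EC50(isotype fusion) / EC50(anti-CD8 fusion). Fold attenuation will not predict this ratio.
4. Verify that rescue vanishes without CD8 and shrinks as free blocking antibody is added.
5. Mix equal numbers of dye-labeled CD8-positive and unlabeled CD8-knockout activated T cells. After 30 minutes of treatment, phospho-STAT4 should exceed the isotype fusion response only in labeled cells. This shows that the cytokine acts on the cell holding it.
6. Count CD8 and IL-12 receptors with calibration beads and saturating antibodies. Check that their ratio on reporters resembles that on T cells from canine tumors.

Caution: Support for this rule is narrow and comes from mouse and human IL-12, and the docking mechanism is inferred. Step 3 tests whether it holds for your canine proteins.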